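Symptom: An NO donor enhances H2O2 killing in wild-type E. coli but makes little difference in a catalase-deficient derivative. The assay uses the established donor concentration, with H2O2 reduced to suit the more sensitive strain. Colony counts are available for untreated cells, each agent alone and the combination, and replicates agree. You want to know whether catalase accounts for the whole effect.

Such counts can arise when two opposing actions of NO cancel. A little NO stops respiration and thereby favors Fenton damage. Larger amounts inhibit catalase but also protect against H2O2. A dose optimized in wild type therefore loses its advantage in the mutant while still protecting.

Remedy:

1. Repeat with much less donor, even if that worked poorly in wild type. For DEA NONOate, begin at 0.06 mM with 0.5 mM H2O2.
2. Extend to all combinations of 0, 0.06, 0.15 and 0.6 mM donor and 0, 0.25, 0.5 and 0.75 mM H2O2.
3. From surviving fractions S, compute I = log10[S(both) / (S(donor) × S(H2O2))] and plot it against donor dose. A dip below zero reveals catalase-independent sensitization, even if the curve rises again.
4. Report no detectable additional target only if no pair sensitizes.

These concentrations are established only for K-12 in LB at pH 8. Because pH and gas loss alter NO exposure, find the smallest dose that halts oxygen uptake and test up to about five times that.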